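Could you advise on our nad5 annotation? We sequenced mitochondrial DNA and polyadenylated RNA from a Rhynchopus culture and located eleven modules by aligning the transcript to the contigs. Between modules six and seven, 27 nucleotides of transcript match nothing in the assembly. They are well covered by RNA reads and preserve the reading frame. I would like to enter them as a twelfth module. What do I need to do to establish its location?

First extend modules six and seven into their genomic flanks, without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. Dense A-to-I and C-to-U editing at module ends stops ordinary aligners, and your coverage and reading frame fit that explanation equally well. Take about 40 bases from each flank in transcript orientation, recode G as A and T as C in flanks and transcript, and compare. Restore the bases to check the editing direction. If the extensions fill the gap, keep eleven modules. Otherwise, search all DNA data with the same tolerance.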